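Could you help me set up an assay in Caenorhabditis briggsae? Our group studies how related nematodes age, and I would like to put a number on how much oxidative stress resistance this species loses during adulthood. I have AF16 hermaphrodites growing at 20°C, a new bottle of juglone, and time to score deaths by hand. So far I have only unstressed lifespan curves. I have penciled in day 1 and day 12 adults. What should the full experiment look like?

Most people would start with those two ages and call the difference the loss due to aging. That works only if resistance is highest on day 1. In C. elegans, acute juglone resistance can climb until about day 3 and then fall, while still leaving day 12 animals ahead of day 1 animals. Your pair could therefore show an apparent gain and miss the decline entirely. Findings vary between labs even in that species, so check the pattern in AF16.

1. Write a separate prediction for each stressor. Tentatively rank day 3 above day 12 above day 1 for juglone, and early adults above old ones for plate heat. Leave the time axes schematic.
2. Pilot the doses. Reasonable starting points from C. elegans are 240 µM juglone, 2–4 mM paraquat and 37°C, although your species may need different conditions.
3. Test days 1, 3, 5, 8 and 12, noting hours since the final molt. This is the most important change, because it lets you measure the loss from the peak you actually observe.
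4. Start cohorts on different dates so that every age meets one fresh plate batch together. Score hourly, using at least three biological replicates of twenty animals per age.
5. Run the same ages on chronic paraquat, scored daily, and under heat, which requires no uptake.
6. Prevent internal hatching with 25 µM FUdR from adulthood, confirming that this works in AF16. Repeat the early juglone and heat comparisons without it, since FUdR can itself alter survival.

Then compare the three age rankings. If old animals beat day 1 animals only on juglone, call that reversal assay-specific. Pumping counts and dye permeability can help you assess exposure, but greater juglone uptake in young adults remains untested, and early gains can also reflect real defenses. Repeat any surprising order before explaining it.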